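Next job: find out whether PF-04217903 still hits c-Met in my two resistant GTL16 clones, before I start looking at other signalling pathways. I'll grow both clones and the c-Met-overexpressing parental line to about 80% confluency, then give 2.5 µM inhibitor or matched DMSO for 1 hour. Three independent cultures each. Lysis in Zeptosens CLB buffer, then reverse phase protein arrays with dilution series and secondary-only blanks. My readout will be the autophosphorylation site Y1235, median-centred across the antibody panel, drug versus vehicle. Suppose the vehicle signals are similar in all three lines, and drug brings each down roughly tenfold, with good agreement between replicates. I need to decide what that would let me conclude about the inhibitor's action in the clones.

If I imagine getting this wrong despite clean blanks, linear dilutions and agreeing replicates, I first wonder whether the receptor itself disappeared. A phospho-specific signal can't distinguish less phosphorylation from less protein. But I would need to lose about 90% of c-Met in an hour, a half-life of roughly 18 minutes, whereas it normally turns over in hours. An ATP-competitive inhibitor lets phosphatases strip the site within minutes and tends, if anything, to slow activation-driven degradation. Receptor loss is a poor explanation, and total c-Met on the same arrays would confirm that cheaply.

Next I wonder about median centring. If the drug lowers many phosphoproteins, the panel median could move, particularly in the parental cells. That would shrink the apparent drop, though. To manufacture a tenfold fall in the clones, the median would have to rise about tenfold, which is implausible. It could blur small differences between lines, so I would glance at the uncentred values.

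Finally, an array doesn't separate proteins by size, and secondary-only blanks can't reveal the primary binding a related kinase such as RON. Yet c-Met is abundant and strongly phosphorylated in GTL16, the clones start at the same signal, and a highly selective c-Met inhibitor removes about 90% of it. Cross-reactivity is much more likely to contribute to the remaining floor than to explain the fall.

I would conclude that PF-04217903 still reaches c-Met and inhibits its autophosphorylation in both clones, about as fully as in the parental line at 2.5 µM for one hour. That argues against drug exclusion or a drug-insensitive receptor as the cause of resistance at this dose. It doesn't establish identical potency at lower doses or suppression over days, but it gives me good grounds to move on to downstream and bypass pathways.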